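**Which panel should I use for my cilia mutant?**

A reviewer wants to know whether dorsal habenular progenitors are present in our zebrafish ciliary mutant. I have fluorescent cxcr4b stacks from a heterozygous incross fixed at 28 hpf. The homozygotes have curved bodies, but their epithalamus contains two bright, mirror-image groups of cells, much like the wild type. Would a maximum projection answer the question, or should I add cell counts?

**Best answer**

Neither will settle it, because you would mainly be showing pineal projection neurons. A mutant can keep these while lacking habenular progenitors, whose normal signal at 28 hpf amounts to a few left-sided cells, if any.

Set up another cross and make two panels. For the first, image cxcr4b around 36 hpf, mark the pineal border and assess each habenula beyond it. For the second, show habenular brn3a at 48 hpf, distinct from the tectum. Allow for mutant delay, and trust an absence only if practically every stage-matched sibling stains.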